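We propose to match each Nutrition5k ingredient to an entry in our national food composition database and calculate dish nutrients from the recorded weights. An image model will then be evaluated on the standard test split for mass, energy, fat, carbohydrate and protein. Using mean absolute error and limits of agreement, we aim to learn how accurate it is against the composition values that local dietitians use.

Every reference nutrient value is a sum of ingredient weights multiplied by contents per gram, so a wrong weight survives a change of database. Nutrition5k contains gross overstatements in under 1% of its test dishes. They raise mass, energy and fat errors and can leave those agreement limits up to ten times as wide.

Before viewing predictions, we will therefore screen all targets for impossible extremes, review unusual ingredient weights, and reconcile ingredient sums with stated masses. We will amend gross errors using dish photographs and regenerate mass and all nutrients from the national values. One set of predictions will be scored with the original and amended weights, and we will state how many records changed. Any comparison with scores published on the official labels will use those labels.

Can this be depended on to give sound references? It does remove the distortion from the weights we repair, but it cannot restore ingredients missing from the record. If we also retrain on amended labels, a small gain may partly reflect retraining or variation between runs. Our primary result will accordingly be the fixed model's score against the amended references.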